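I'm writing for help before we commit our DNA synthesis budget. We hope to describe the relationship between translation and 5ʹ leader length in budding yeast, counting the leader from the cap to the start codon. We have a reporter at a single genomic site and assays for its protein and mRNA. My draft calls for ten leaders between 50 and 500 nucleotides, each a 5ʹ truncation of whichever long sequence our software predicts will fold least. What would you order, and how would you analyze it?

I would order eleven leaders and change how you generate them. With truncations like yours, translation in budding yeast drops about eightfold over that range. When known repressive cytosine-rich motifs are left out and the cap end never changes, it drops about twofold. This is established for just one reporter and laboratory strain background, but a gap that large could dominate your answer.

Start by giving the software two prohibitions alongside its folding objective: allow none of those motifs and no upstream start codons. Apply both to the assembled constructs so that junctions are covered.

Make your shortest leader the first 50 nucleotides of all the others. Grow it from its 3ʹ end, 50 nucleotides per construct, until you reach 500. Keep the immediate context of the start codon identical, and rerun the folding prediction on all ten full mRNAs.

Before ordering, make a spreadsheet of length, base composition and motif counts. Give adenine-rich tracts a column, as they can modestly boost translation and might offset part of a decline.

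The eleventh leader is your test of interpretation. Generate it independently under the same rules, make it 500 nucleotides long, and let it share only the first 50 nucleotides and start codon context. For each construct, divide protein by mRNA, and look at the two longest first.

If they disagree beyond replicate scatter, sequence is influencing your curve. Redesign the series and repeat that comparison. Where the lower output goes with higher cytosine content, I'd first try disallowing consecutive cytosines. I can't assure you that it helps, and you should watch for adenine rising in their place. Name a motif as the cause only after mutating it and nothing else.

If they agree, look for something unusual in both, such as high adenine content, and alter it without altering length. When output survives that change too, present the decline as a length effect in your system.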